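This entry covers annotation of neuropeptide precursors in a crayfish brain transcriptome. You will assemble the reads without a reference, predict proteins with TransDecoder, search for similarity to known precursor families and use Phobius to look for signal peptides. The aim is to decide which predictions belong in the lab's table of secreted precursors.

Some TransDecoder proteins receive an N-terminal transmembrane call from Phobius where a signal peptide is expected, so a signal peptide filter drops them. Perhaps a prematurely placed start shifts the signal peptide inward, or perhaps the helix really anchors the protein.

1. Before filtering, hold back every precursor match with an early helix and no signal peptide. This matters most, because the filter gives no warning of their loss.
2. Find the methionine closest to each helix and remove all preceding residues, so that Phobius can assess an alternative start.
3. Rerun Phobius and log both starts and both calls, so that each edit can be traced.
4. Align a sample of the proteins whose call changes with curated arthropod precursors. The procedure comes from ribbon worm toxin candidates, so it needs support in crayfish, namely secreted homologs beginning near the new methionine.
5. If the alignments give that support, make trimming routine ahead of the filter, and enter proteins that gain a signal peptide as putative secreted precursors beside the original positives.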